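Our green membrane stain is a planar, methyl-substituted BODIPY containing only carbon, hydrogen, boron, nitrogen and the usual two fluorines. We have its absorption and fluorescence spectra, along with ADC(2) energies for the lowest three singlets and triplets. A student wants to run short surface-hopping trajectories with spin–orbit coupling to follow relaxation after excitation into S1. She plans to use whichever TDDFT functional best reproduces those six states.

1. Check for iodine on the π system. Its lone pairs create high nπ* charge-transfer states with very strong spin–orbit coupling to the ππ* states. B3LYP can place them over 1 eV too low, so such dyes need a wider benchmark. This stain has no iodine, so those states do not exist.
2. Compare functionals on the six states as planned, matching by orbital character, because these cover the relaxation of interest.
3. Run the trajectories with the best match. No extra roots are needed for heavy-atom coupling.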